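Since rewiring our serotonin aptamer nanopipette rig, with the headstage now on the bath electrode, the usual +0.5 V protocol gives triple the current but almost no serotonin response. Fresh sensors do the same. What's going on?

You've almost certainly reversed the polarity. With the headstage driving the bath, +0.5 V puts the pipette interior at −0.5 V relative to it. That is the high conductance branch for a negatively charged tip, which explains the tripled current. Serotonin expands the aptamer layer, diluting its charge and probably letting ions through more easily. These effects tend to cancel on this branch, but both raise the current on the other.

- Command −0.5 V or restore the old wiring. The original current magnitude and serotonin response should return.
- Confirm with a ±0.5 V sweep in buffer. It should look like an old curve rotated 180° about the origin.
- If it doesn't, check gain and applied voltage with a model cell, then rechloridise both wires.

Keep the sensors, which are probably fine, and flip both voltage and current signs when comparing with older data.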